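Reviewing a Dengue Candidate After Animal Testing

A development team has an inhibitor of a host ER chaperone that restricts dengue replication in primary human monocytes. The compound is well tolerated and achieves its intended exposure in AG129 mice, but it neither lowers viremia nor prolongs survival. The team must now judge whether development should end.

This failure may be a false negative. AG129 mice lack type I and II interferon receptors, which a host-directed drug may need however unrelated its mechanism seems. Evidence is limited, so test the possibility before deciding. Compare nontoxic treatment with vehicle in identically infected AG129 and wild-type macrophages, ensuring adequate replication in both. Calculate log10(vehicle titer / treated titer) for each genotype and test whether the reductions differ. Inhibition in both supports stopping. Inhibition solely in wild-type cells leaves efficacy unresolved and warrants further testing in interferon-competent systems.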